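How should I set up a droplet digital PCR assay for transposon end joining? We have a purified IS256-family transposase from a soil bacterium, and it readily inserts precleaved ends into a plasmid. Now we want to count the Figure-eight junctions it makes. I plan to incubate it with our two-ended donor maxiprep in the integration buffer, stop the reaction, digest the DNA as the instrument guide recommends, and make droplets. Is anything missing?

Digest the donor before it meets the transposase. Your maxiprep is mostly supercoiled, and an enzyme that integrates well into supercoiled targets can still need linear donor to join ends detectably. A digest after the reaction may help amplification, but droplets cannot count junctions that were never made.

1. Cut once in the backbone, leaving both ends and their flanks intact. Confirm the cut on a gel and clean up the DNA.
2. Make this your main substrate, and run the same amount of supercoiled donor in parallel. Make that comparison before varying metals or temperature.
3. Add a linear donor with only one end, and a reaction with inactive transposase or no protein, to define background.
4. Begin with submicromolar enzyme, since a few micromolar may aggregate, and take a time course.
5. After stopping the reactions, linearize the supercoiled sample too, so that both templates amplify comparably.
6. Use primers facing outward through the ends. The product should equal the two primer-to-end distances plus a spacer, perhaps 6–8 base pairs. Divide junction copies by the copies of a backbone amplicon to compare samples.
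7. Before trusting the counts, clone the product from an ordinary PCR and screen a few dozen colonies, as many may not be junctions. Match the sequenced spacers to the donor flanks. The end whose flank supplied the spacer was attacked, and either end can attack.

If nothing appears, recheck that protein batch by integrating precleaved ends into a supercoiled target. Use ends longer than about 25 base pairs that include the full subterminal binding site.

Support for the linear preference is narrow and not quantitative, and it may not extend to your enzyme or to cells. Adding relaxed circular donor to your assay will help distinguish an effect of relaxation from an effect of free DNA ends.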